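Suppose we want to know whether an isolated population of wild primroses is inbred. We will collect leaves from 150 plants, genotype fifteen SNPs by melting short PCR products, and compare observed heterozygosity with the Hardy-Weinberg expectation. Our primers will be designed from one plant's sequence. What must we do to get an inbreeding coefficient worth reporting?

The coefficient is one minus observed over expected heterozygosity, so heterozygotes that you miscall or discard will tend to inflate it. And heterozygotes can be hard to call when they are also heterozygous under a primer, even at its 5' tip. We know that from pummelo, and should check for it in primroses.

Why would the curve change? Probably the primer binds the mismatched chromosome less well, so that allele is under-amplified and the curve drifts toward the other homozygote. But that mechanism hasn't been established. The variant could instead mark an extra copy of the locus. Happily, you can act without choosing, because changing markers is workable in both cases.

So align sequences from several plants and avoid variants anywhere in either primer. Screen about two dozen diverse plants, and sequence each curve group, homozygotes too, with outside primers. Hold any unusual heterozygote calls and repeat them against all three normal genotypes. Where an extra shape persists, swap in a spare marker before you calculate the coefficient.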